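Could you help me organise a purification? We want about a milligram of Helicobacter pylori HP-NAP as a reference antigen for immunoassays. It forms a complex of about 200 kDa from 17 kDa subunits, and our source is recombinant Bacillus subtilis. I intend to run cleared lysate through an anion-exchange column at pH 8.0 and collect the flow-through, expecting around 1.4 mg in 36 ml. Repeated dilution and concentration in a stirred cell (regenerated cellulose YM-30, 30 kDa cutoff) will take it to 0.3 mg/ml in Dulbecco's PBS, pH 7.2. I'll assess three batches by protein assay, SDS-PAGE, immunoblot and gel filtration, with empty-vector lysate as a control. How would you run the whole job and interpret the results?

At pH 8.0, HP-NAP should flow through while most host proteins bind, giving you about 0.04 mg/ml. Loss during ultrafiltration should be modest, since the stable 200 kDa dodecamer far exceeds the cutoff and regenerated cellulose binds little protein.

Work cold, pool the flow-through by SDS-PAGE, and concentrate to about 4 ml. Dilute tenfold in PBS and reconcentrate three times, then assay and adjust to 0.3 mg/ml. Look for a dominant, immunoreactive 17 kDa band, absent from the empty-vector control, and one gel-filtration peak near the dodecamer's size. Agreement across batches establishes reproducible purity, identity and assembly. Expect roughly 1 to 1.3 mg per batch, enough for your reference antigen.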